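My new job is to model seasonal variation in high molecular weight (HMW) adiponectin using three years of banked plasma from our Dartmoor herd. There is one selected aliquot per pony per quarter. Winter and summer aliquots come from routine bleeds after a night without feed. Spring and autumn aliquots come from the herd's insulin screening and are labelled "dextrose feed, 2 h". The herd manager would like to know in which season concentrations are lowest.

An archive like this grows from whatever blood was being collected anyway, so feeding conditions end up following the calendar. My spring and autumn tubes were all drawn after glucose, which can add roughly 20–50% to HMW adiponectin within two hours without noticeably shifting the total. A seasonal model could invent two annual peaks or miss a true spring low.

First I will verify the draw times and look for the pre-meal tubes from each screening day. I will fit the model only to resting samples with matching feed withdrawal of at least three hours.

Where both screening tubes survive, I will calculate two-hour minus pre-meal concentration, run a Wilcoxon signed-rank test with one pair per pony, and compare the differences with the apparent seasonal swing. I won't apply a blanket correction, since some ponies show no rise.

If the earlier tubes were discarded, I must report that season and sampling cannot be disentangled. We would then need another year of collections, always taking the adiponectin blood before feeding.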